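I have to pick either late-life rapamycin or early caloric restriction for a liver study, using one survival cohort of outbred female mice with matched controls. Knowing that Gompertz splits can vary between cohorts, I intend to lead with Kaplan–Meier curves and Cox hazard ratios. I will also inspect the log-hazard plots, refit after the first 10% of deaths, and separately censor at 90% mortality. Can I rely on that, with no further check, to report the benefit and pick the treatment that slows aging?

For reporting this cohort's survival benefit, yes. The curves and hazard ratios, with intervals, do that job, although the ratios average over age.

For identifying slower aging, no. The plots and refits are sensible suggestions for catching a bad fit or a slope that depends on the earliest or latest deaths. If they reveal one, I will show curves and age-specific hazard ratios. If they do not, I can give slope and baseline with intervals for these animals.

But every refit reuses the same mice. In genetically diverse females, either treatment can divide its benefit very differently in a cohort with other chow, housing and feeding times, even when the first split is highly significant.

A label requires independent cohorts, matched starting ages and a direct comparison of both effects, and it applies only where the split repeats. I cannot assume that copying our protocol guarantees this, and there is no settled number of cohorts that confirms it.

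I will choose on survival benefit and feasibility, and keep "slows aging" out of the liver proposal.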